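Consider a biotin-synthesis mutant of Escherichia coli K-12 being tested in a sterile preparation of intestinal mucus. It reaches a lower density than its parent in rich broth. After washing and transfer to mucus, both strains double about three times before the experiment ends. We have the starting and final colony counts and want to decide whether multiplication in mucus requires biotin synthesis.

Ordinarily one reads equal growth as dispensability, but that assumes washed cells contain no useful biotin. In fact, biotin stays attached to their enzymes and keeps working.

Let each cell start with Q. Without synthesis or uptake, n divisions leave Q/2^n. Growth continues until this reaches the local minimum Qmin, giving n = log2(Q/Qmin). Three doublings thus need only an eightfold excess. A broth defect cannot rule that out, because Qmin depends on the environment.

To expose a requirement, we must shrink Q. Verify dependence in defined medium, then preculture both strains with a biotin dose that restricts yield but preserves viability, alongside biotin-rich controls. Inoculate mucus with each, with and without a separately titrated biotin supplement. Track log2(final count/initial count) over more generations.

If only depleted mutants stop, and biotin rescues them, carryover probably explains the original counts. Absent rescue, suspect damage, delivery or an intermediate's separate role. Prolonged parity supports dispensability. This is an idealized dilution argument with little direct testing, so let that comparison establish whether it applies.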